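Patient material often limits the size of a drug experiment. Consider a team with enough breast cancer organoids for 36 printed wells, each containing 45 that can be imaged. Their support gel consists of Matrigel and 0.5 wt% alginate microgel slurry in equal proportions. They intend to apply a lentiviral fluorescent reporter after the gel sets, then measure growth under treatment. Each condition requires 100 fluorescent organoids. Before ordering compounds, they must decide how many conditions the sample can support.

The number of conditions turns on the labeling fraction. Someone familiar with set Matrigel would assume a value near zero, and the small pores quoted for bulk alginate would seem to confirm it. The whole sample would then appear barely sufficient for one condition, if that. In fact, this composite lets vector from the medium label close to 90% of organoids.

Calculate wells per condition as the required positives divided by the product of imageable organoids per well and positive fraction, rounding upward. A fraction of 0.8–0.9 gives three wells here. Reserving six wells for a pilot leaves 30, enough for ten conditions, including the vehicle control.

The pilot matters because experience is confined to one organoid type and one reporter. Use it to settle dose and exposure, with suspension-transduced, pure Matrigel and no-vector controls. Score fluorescence across depths after a few days and repeat the calculation with the observed fraction. Also count labeled cells within organoids, since partial labeling can make fluorescent area understate size. If the readout demands uniform expression, transduce in suspension and select before printing.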